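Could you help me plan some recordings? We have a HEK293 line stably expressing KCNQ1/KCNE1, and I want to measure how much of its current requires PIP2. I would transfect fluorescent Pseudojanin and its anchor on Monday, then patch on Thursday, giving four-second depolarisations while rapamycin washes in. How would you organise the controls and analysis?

Most people would use each cell as its own control, but that counts nothing lost between Monday and Thursday. In HEK293 cells, Pseudojanin with its anchor leaves hardly any KCNQ1/KCNE1 current even without rapamycin. Omitting the anchor won't give you a clean control either, as you should expect the enzyme alone to cost about half. Outcomes do vary from lab to lab, so test your line.

On Monday, prepare active enzyme plus anchor and dead enzyme plus anchor with equal DNA, and keep a third dish with neither. On Thursday, identify transfected cells by their fluorescence and accept them regardless of current size, or you will lose the worst affected. Record every group at two minutes after break-in, before any drug. Divide end-of-pulse and tail currents by capacitance and compare across dishes.

If active and dead cells are alike, wash in rapamycin and compare their after/before ratios at matching times. If the active cells carry less, report that as a finding and present the wash-in as a test of the remaining current only.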